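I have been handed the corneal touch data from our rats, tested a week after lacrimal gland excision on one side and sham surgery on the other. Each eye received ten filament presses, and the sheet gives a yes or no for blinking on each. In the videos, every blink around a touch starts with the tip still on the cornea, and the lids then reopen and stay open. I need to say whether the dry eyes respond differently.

A hasty tally could make a less responsive eye look hypersensitive if it included blinks that began just after the filament lifted. That can happen a week after excision, when eyes may respond weakly to pressure yet blink often on release, and the two then need separate scores. Here, though, every closure begins during contact and no new one follows, so each yes is already a pressure response. I will use the sheet as it stands, calculate 100 × presses with a blink / valid presses, and compare the two eyes within each rat.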